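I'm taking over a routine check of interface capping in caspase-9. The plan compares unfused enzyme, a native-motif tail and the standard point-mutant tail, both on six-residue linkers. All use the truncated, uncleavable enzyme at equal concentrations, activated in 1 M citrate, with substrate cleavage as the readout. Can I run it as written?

My negative control depends on a small disabling change, and such controls fail when enough activity survives to fill the readout. Uninduced Pichia yeast can blacken a colony blot, probably because slight leakage accumulates and saturates the stain.

For that to trouble me, the mutant tail would have to occupy the interface appreciably under my conditions. It probably does in full-length, uncleavable caspase-9 on apoptosomes in low salt, where it abolishes activity. But I have the truncated enzyme in 1 M citrate, a combination in which this tail is known to spare activity. Nothing in the job carries the result over to apoptosomes.

The point mutant is therefore a usable control. I'll run the three proteins as planned, and take inhibition by the native tail, with the mutant matching unfused enzyme, as a specific block.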